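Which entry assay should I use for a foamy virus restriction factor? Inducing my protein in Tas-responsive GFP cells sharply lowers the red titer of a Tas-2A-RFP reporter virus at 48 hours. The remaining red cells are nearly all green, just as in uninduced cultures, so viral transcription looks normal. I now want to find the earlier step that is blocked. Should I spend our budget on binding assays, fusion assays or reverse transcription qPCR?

Hold off on all three, because you have not excluded a transcriptional block. Your RFP appears only where Tas is made. If your protein shuts down the internal promoter that starts Tas expression, affected cells disappear from the red gate, while those that escape are both red and green. That produces exactly your pattern.

1. Repeat the comparison with a reporter carrying RFP under an independent constitutive promoter. This is the essential change, since it reveals infected cells without Tas activity.

2. Pilot both conditions at low multiplicity, measuring the red fraction f and the green share of red cells p. Expect p to be around a tenth even without induction. Evidence for that value is limited, so use your own measurement once you have it.

3. Acquire N = k/(f × p) cells per condition, where k is the desired double-positive count. The relative standard error of p is about sqrt((1 − p)/k). For roughly 10% error, choose k = 100. With f = 0.02, this takes 50,000 cells at p = 0.1 and 500,000 at p = 0.01.

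4. Compare both red titer and p. A large fall in p with a smaller fall in titer points toward Tas expression. A lower titer with unchanged p makes an earlier block more plausible.

5. Test the indicator with constitutively expressed, linked RFP and Tas from an unrelated vector. Most red cells should become green, although this may deliver more Tas than infection does.

6. Count drug-resistant colonies from a single-cycle foamy vector with a constitutive resistance gene, with and without induction. Include an integrase inhibitor control. Preserved colony numbers argue against a block at or before integration.

7. Check that adding the integrase inhibitor at 24 hours leaves the 48-hour flow result unchanged, to exclude secondary spread.

Buy the early-step assays only if these results point to a loss at or before integration.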